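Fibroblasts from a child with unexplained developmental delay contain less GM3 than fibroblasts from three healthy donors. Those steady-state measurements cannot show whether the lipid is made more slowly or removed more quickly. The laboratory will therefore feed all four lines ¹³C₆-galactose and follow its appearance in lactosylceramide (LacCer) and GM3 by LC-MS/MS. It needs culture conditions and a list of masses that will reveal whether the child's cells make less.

Before much turnover occurs, labeled product is approximately L = v × f × t, where v is synthesis rate, f is the fraction of new molecules carrying label, and t is time.

Dilution reasoning says that removing glucose raises f, but it assumes v stays fixed. Galactose has its own route to UDP-galactose, so f may gain little, while v may fall because fibroblasts burn galactose poorly. This explanation is untested, but it fits the much weaker labeling reported in both low-glucose and glucose-free DMEM. Therefore, add 2.5 mM tracer to regular 25 mM glucose medium without starving the cells. Support for this choice is only qualitative, and you can check it over 24 hours at 0, 5 and 25 mM glucose with tracer fixed.

Next, epimerization passes label into UDP-glucose, so either hexose can add 6.02 mass units. For each lipid, L is thus the M+6 amount plus the M+12 amount, with M+12 expected to contribute over 70%.

Compare L per milligram of protein across all four lines at 8, 20 and 32 hours. Without measured precursor enrichment, this gives relative incorporation.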